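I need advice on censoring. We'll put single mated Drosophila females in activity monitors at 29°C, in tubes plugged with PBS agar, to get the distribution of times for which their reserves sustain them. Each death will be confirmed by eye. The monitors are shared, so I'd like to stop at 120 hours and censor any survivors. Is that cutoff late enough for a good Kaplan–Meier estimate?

Mistaking a resting fly for a dead one is the classic monitor problem, but your visual checks remove it. Consider instead what event you're timing. When a setup takes away energy and changes other conditions with it, death can arrive ahead of depletion, and no survival statistic can tell the two apart.

Your cutoff may look excellent, with hardly anything censored, precisely because flies on phosphate-buffered saline (PBS) can die before their stores demand it. You would get a precise curve that understates endurance, possibly by days. With the holidic diet's mineral base, the tail can reach about ten days at 29°C. The mechanism is open, and there's too little evidence to convert one curve into the other.

Fill the tubes with 2% agar containing the holidic salts, trace metals and buffer, and nothing else. Hold humidity at 65% and supply fresh tubes every second day. Since single flies in tubes may behave differently from groups in vials, pilot this against PBS agar, water agar and pH-matched base without acetic acid. Reserve the monitors for at least ten days initially, and let that pilot set the cutoff.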